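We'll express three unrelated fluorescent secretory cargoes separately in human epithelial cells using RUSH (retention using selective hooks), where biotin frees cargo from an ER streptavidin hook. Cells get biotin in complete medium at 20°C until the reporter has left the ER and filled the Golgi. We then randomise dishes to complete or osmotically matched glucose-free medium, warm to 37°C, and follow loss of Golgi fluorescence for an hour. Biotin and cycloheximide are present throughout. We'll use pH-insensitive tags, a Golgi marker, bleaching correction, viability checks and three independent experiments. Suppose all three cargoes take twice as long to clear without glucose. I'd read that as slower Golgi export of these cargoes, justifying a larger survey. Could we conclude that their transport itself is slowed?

I need to know whether Golgi fluorescence could linger without cargo moving more slowly. Continued arrival would do it, but the reporter has left the ER before treatment, and cycloheximide prevents new synthesis. Biotin remains present and binds streptavidin extremely tightly, so renewed hooking is not a plausible difference between arms.

Cycloheximide also depletes short-lived proteins and alters energy demand, while the 20°C block loads the Golgi unusually heavily. Both arms share those treatments, and I randomise after loading. They could influence the size of the glucose effect, but a delay under those conditions would still be a real delay.

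Could the tags mislead me? Glucose withdrawal can shift organelle pH, but they are pH-insensitive, and bleaching is corrected. Late chromophore maturation could add signal on warming, but it needs oxygen rather than glucose, and both arms start with the same immature pool. The Golgi marker lets me follow the organelle if it changes shape, osmotic matching removes a shrinkage or swelling artefact, and viability checks address dying cells.

Could the faster loss in complete medium be destruction rather than departure? Fluorescent proteins are quite resistant to proteolysis, and lysosomal disposal would itself require leaving the Golgi. Carriers lingering beside the Golgi might be counted within it, but that would still be slowed transport out of the region.

Glucose withdrawal may also lower ATP, alter glycosylation or trigger stress signalling. Those are ways it could slow transport, so they don't compete with my reading. I am not claiming a mechanism, a particular destination or an effect on every cargo, and breadth is what the survey will test.

A reproducible doubling for all three would therefore support slower Golgi export of these cargoes under these conditions. I'll run the experiment as planned and, given that result, proceed to the larger survey.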